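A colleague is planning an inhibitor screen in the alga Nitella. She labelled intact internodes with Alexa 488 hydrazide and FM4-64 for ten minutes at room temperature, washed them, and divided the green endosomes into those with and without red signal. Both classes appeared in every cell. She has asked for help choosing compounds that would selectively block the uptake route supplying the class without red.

Most people would start with a panel of endocytosis inhibitors and count the green-only endosomes after each. Yet that route may not exist. The wall can plausibly hold one dye back longer than the other, so a single pathway could produce both classes in every cell. Expect a brief warm pulse to be capable of leaving a large minority without red.

Before ordering compounds, she should test whether the class survives a change in loading. She should chill internodes for ten minutes, then give 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for 45 minutes on ice. This lets both penetrate while endocytosis is halted. After washing cold and chasing for about 40 minutes at room temperature, she should compare the green-only share of all green endosomes with that in equally chased, warm-loaded cells.

If the class largely vanishes, it probably reflects staining or detection and is a poor screening target. If it remains, longer loading and sensitivity checks come next. Support for this approach is slim and comes from Chara, so she must also confirm that Nitella recovers from chilling.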